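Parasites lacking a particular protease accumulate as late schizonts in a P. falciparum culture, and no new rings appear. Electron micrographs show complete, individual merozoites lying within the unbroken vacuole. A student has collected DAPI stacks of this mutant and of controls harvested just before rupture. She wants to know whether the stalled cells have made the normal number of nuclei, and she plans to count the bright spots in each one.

Her plan can be tested by tracing the signal to its source. DAPI reveals separated masses of DNA, so the number of spots equals the number of nuclei plus any extra chromosome sets resolved within shared envelopes.

That extra term arises because chromosomes move apart before their nucleus divides. It can persist in schizonts that stall before segmentation, when the last division normally occurs. For those cells, Giemsa nuclei and fluorescent foci must be tallied separately.

The micrographs place this arrest later. Complete, individual merozoites have formed, so each genome already sits in its own daughter nucleus. The extra term is zero, leaving spots equal to nuclei. The same holds for segmented controls about to rupture.

She can therefore go ahead. With the sample labels hidden, she should count each spot once through every stack, average the counts within each culture, and compare mutant with control across independent cultures. Closely matching means would indicate that the mutant makes its normal complement of nuclei and then fails to escape.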